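About ten millivolts separate the midpoint of one fluorescent redox sensor, where half of it is oxidized, from that of the same sensor joined to an enzyme. The attachment possibly strains it. Use the free sensor's value for the joined one, and your cells appear too oxidizing.

Something similar happens when immune cells release cholesterol into serum. Expectations from human serum overstate one transporter's contribution in mouse serum severalfold, perhaps because its favoured acceptor is scarcer there. In both cases, a number has travelled to a system on which it was never measured.

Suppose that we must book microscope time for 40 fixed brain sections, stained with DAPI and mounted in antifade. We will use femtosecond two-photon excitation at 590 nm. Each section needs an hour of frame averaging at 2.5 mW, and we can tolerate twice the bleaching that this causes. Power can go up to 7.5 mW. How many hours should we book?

Our travelling number is the bleaching exponent. Take 3 from other dyes, with signal going as power squared, and full power seems to triple the bleaching per image. We would rule it out and overbook.

The cases share no chemistry, so DAPI's value must come from measurement. On slim evidence, it lies above 1 but no higher than 2, with signal near 1.7. Tripling power should make fading 3–9 times faster, while bleaching at equal counts stays around 0.5–1.4 times its former level. Saturation could push that to 1.8, still within our limit.

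So pencil in six to eight hours of scanning, plus handling. Confirm the booking after measuring signal and fading per frame on fresh fields at 2.5, 5 and 7.5 mW.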